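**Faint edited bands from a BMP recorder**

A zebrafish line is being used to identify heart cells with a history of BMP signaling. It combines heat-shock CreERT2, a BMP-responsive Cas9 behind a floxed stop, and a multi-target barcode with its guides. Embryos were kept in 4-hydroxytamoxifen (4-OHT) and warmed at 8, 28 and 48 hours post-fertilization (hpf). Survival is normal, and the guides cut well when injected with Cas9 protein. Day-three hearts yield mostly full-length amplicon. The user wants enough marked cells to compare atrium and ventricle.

**Likely cause.** The three shocks are separated by 20-hour gaps. Because excision is permanent, they might be expected to add up, but each probably provides CreERT2 for a short time and reaches few cells. Such a schedule does little more than a single shock, which marks roughly one barcode in five.

**Remedy.** Deliver many mild pulses close together, with the drug always present. In responsive tissue, this can mark about four barcodes in five with no evident rise in mortality.

1. Warm 8 hpf embryos to 37°C for 35 minutes.
2. Leave them overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hpf, transfer barcode carriers to PCR tubes, one per tube, in 100 µl of embryo medium containing 10 µM 4-OHT.
4. Switch off the thermocycler's heated lid. Run 37°C for 25 minutes and 28.5°C for 45 minutes, 16 times over, allowing about 19 hours.
5. Pause after the fourth repeat to exchange the drug solution.
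6. At about 48 hpf, return the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C.
7. Wash them, and select for the Cas9 fluorescent marker if the line has one.

**Verification.** Look for shifted bands on day three, then quantify by sequencing. Include once-shocked siblings as a baseline and siblings cycled without drug, which should remain unedited. To test BMP dependence, maintain an inhibitor throughout induction, since a short early block may miss the effect.

**Cautions.** Deletions spanning several targets become more common, and around a fifth of barcodes may be too short to map. Keep small products during cleanup and report that share separately. Matching edits in the two chambers need not indicate common ancestry. The schedule rests on limited experience with one Notch system, so confirm the gain in hearts and monitor survival to day six before expanding.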